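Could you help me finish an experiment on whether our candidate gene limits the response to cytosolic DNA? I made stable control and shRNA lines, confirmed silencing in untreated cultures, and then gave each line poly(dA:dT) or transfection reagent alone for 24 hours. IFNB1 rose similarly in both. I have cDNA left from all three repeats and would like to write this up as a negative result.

First, run the candidate's own primers on that cDNA, covering all four groups. Poly(dA:dT) can bring a silenced transcript back without changing it in controls, so your earlier validation may not hold at harvest. Evidence for this is limited, but one plate will check it.

Subtract reference Cq from candidate Cq to get ΔCq. Compute the fraction left, 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and stimulated cells. If it nears 1 after stimulation, withhold the negative conclusion and retest by knockout or acute inhibition. If it stays low, confirm protein depletion before writing up.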